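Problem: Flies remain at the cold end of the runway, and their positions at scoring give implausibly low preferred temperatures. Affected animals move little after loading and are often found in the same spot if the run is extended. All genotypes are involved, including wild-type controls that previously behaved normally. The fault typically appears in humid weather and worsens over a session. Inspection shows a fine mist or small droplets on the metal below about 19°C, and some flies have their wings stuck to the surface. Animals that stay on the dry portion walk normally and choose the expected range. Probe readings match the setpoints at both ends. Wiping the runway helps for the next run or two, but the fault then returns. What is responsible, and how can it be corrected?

Condensation is responsible. The cold end is below the dew point of the surrounding air, so water collects and traps flies, whose positions are then scored as preferences. Wiping helps only briefly because the air is still humid.

Mist forming at 19°C corresponds to about 78% relative humidity in a 23°C room. To correct it, keep the dew point at least 2 to 3°C below the coldest exposed metal:

- Run a dehumidifier or air conditioner. At 23°C, 45 to 50% humidity gives a dew point of about 10 to 12°C, which is safe for a 15°C cold end.
- If the room cannot be dried, enclose the rig and feed the enclosure with dry air, keeping drafts off the runway and humidity near that same range.
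- As a stopgap, raise the cold end to 21°C, accepting that this may hide cold-seeking phenotypes.

Before restarting, warm the runway until it is completely dry, and lower the humidity before cooling it again. Confirm the fix by leaving it cold for a full session, checking for mist with a flashlight, and then running wild-type controls. If flies still stall on dry metal, they are probably immobilized by cold, so raise that end to about 18°C.

Repeat affected runs in full, since dropping only the stuck flies biases results warm, and log humidity at every session.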